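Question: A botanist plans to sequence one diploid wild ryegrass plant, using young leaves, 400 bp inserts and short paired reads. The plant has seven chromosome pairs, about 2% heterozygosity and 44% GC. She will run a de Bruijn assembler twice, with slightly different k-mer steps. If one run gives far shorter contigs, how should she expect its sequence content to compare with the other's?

Model answer: Both runs must reduce two similar originals to one consensus. Breaking an object conserves its material, but failing to merge two descriptions of it does not, because the same part can be recorded repeatedly.

Here the originals are the haplotypes, and the poorer run would probably keep more alleles apart. She might read the additional sequence as better recovery.

In nematodes, an assembly shattered by one small parameter change can be about half again too long and still lack real sequence. She should suspect redundancy and loss in ryegrass too, although its abundant repeats may collapse and offset the gain. To find out, she should map the reads to both assemblies, remove duplicates, and compare depth and SNPs per base with expectations from the raw k-mer spectrum. Expanded regions should be low on both measures, and collapsed regions high.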